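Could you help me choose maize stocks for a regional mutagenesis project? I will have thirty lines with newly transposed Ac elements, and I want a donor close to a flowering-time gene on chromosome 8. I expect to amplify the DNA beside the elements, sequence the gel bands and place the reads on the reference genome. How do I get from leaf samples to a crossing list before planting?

Your choice depends on genuine junctions, which you can get without spending time on ligation or nesting. Combine an outward Ac primer with a degenerate, palindrome-ended walker sharing its 5' tail. Run about 20 linear cycles annealing at 72°C, then one to three at 55–65°C. Dilute 20- to 30-fold and reamplify with the tail primer for 23–29 cycles. Try several walkers separately. When single-primer controls lack bands and a few cloned products read through Ac into flanks, sequence the rest. Some insertions may go unseen, so choose on positive evidence and cross the lines with confirmed junctions nearest your gene.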